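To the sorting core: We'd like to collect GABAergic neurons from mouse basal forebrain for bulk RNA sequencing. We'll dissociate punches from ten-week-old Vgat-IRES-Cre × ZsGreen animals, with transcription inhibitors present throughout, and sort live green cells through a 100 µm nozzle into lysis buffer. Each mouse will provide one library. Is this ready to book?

Dissociation-induced transcription is the usual concern, but your inhibitors address that. We're more interested in your gate, which uses an indelible mark to define a current cell type. Any cell that expressed the driver while developing will pass, and a sorter can't tell when its fluorescence began.

Your cross can label a majority of this region's cholinergic neurons. Once they are pooled with the rest, their transcripts would be attributed to GABAergic cells. ChAT-Cre crosses, by contrast, are normally about as specific here as adult viral labeling. Not every lab sees the same patterns, so please stain sections from your own animals for ChAT before booking.

For Vgat, we recommend injecting reporter-free adults with a Cre-dependent fluorophore AAV, which labels very few cholinergic cells. The recipe for patching is about 30 nl at eight weeks, followed by four weeks for expression. Sorting needs many more cells, so run a pilot for yield. Include Cre-negative littermates, which should be essentially dark, and confirm that labeled cells contain Vgat RNA and seldom stain for ChAT.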